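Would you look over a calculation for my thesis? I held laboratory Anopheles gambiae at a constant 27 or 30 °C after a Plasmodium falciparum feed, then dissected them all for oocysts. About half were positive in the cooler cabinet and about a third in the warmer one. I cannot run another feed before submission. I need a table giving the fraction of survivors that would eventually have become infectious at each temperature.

Oocyst counts record only the losses that occur up to the day you dissect, and heat goes on causing failures afterwards. In your pairing, almost every oocyst-positive mosquito develops gland sporozoites at 27 °C. That probability falls steeply past 28 °C, to around one in seven at 30 °C. Copying your prevalences into the table would hide most of the temperature effect.

Calculate the eventual infectious fraction as O × C, where O is your oocyst prevalence and C is conversion borrowed from the matching temperature. Your cooler estimate stays near half. Your warmer estimate becomes 1/3 × 1/7, or about 5%. Nothing is counted twice, since C applies only to mosquitoes that already have oocysts. Faster development merely brings that low plateau sooner.

For intervals, draw repeatedly from the uncertainty distributions of O and C, multiply each pair, and take the central 95%. State that C is borrowed and thinly supported at 30 °C. In a later feed, check it by following gland prevalence to its plateau and dividing by oocyst prevalence.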